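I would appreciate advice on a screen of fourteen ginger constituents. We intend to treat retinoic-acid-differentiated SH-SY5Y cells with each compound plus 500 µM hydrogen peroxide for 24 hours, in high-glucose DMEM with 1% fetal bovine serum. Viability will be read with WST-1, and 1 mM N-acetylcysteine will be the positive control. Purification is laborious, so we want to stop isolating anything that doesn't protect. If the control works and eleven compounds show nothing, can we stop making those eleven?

Test those eleven in a second medium first. In differentiated SH-SY5Y cells, the antioxidant carnosic acid scores negative in your medium, yet clearly protects against the same peroxide dose in Neurobasal/B27. N-acetylcysteine works in both, so it would not warn you of such a miss.

Peroxide also costs these cells about twice as much viability in Neurobasal. Whether DMEM masks protection or simply leaves too little damage to rescue is unsettled, which is why you need to compare equally injured cultures.

1. Differentiate the cells for six days with 10 µM retinoic acid.
2. One day before treatment, switch half to serum-free Neurobasal-A with 0.4% antioxidant-free B27, and half to high-glucose DMEM with 1% fetal bovine serum. Add antibiotics to both.
3. Apply a short peroxide series around 500 µM for 24 hours, together with vehicle, each ginger compound, 5 µM carnosic acid or 1 mM N-acetylcysteine.
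4. Include vehicle-only, compound-only and cell-free wells in each medium. Toxicity can appear in one medium and escape notice in the other.
5. Read WST-1 for viability and lactate dehydrogenase (LDH) release for membrane damage.
6. Within each medium, calculate percent protection as 100 × (compound with peroxide − peroxide alone) / (vehicle without peroxide − peroxide alone).
7. Find doses at which peroxide alone does similar damage in the two media, and compare protection there, with confidence intervals.

Let carnosic acid determine your future protocol. If it still does better in Neurobasal at matched injury, retest DMEM negatives there. If harsher injury brings out similar rescue in DMEM, stay with DMEM and raise the dose. Equal protection at every dose means your protocol can stand. Failure in both media calls for checking the stock and injury level before believing any negative.

Keep isolating every ginger constituent that protects in either medium.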